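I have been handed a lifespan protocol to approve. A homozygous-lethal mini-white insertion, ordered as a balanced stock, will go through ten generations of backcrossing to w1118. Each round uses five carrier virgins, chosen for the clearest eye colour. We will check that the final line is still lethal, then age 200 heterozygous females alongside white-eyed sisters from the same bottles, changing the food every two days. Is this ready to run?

Genetic background is the usual objection to a lifespan experiment, but ten backcrosses with sibling controls answer it reasonably well. My difficulty is that nothing in the protocol observes the allele itself. It relies on stand-ins, and a stand-in is only trustworthy while nothing else can produce it. Repeated recombination gives any concealed second source a chance to go its own way, and picking the most conspicuous individuals can then preserve it at the expense of the first.

For us, that source would be another mini-white insertion, held beside ours by the balancer. If it is darker, choosing the clearest colour could discard our allele, and I might report that the gene has no effect on ageing. I don't know that this stock has one. But jeb[k05644] shows that it is possible: orange marks the intended insertion, red marks a stranger, and both are homozygous lethal. The red line isn't even normal for jeb expression, which runs high.

The protocol is not ready, and I am adding these steps. Before crossing, we will set up a transposon-to-gene junction PCR, an internal transposon reaction and a genomic control, testing the original stock and w1118. Every generation, we will compare same-aged females and breed each shade separately, down to the palest. Founders get genotyped after laying, and the junction band decides which line continues. Because a positive fly could have both copies, we will wait for a single pigmented shade and genotype once more before ageing any flies.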